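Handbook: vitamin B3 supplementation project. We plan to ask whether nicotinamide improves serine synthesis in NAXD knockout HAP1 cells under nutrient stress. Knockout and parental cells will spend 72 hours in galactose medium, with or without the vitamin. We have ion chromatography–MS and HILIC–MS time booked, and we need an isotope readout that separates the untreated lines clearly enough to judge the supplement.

1. Add [U-¹³C₆]glucose, at a piloted dose, for the final 30 minutes only. This exposes the knockout's block, whereas culturing on glucose hides it.
2. Measure 3-phosphoglycerate, phosphoserine and serine. Divide M+3 by the M+0 to M+3 total after natural-abundance correction. Untreated lines label the precursor similarly, making their products comparable.
3. Include unpulsed wells, because supplementation is a new condition. Confirm that precursor labeling stays high and equal, and that product labeling follows the unpulsed pools.
4. If both hold, count increased product labeling in supplemented knockouts as improvement.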